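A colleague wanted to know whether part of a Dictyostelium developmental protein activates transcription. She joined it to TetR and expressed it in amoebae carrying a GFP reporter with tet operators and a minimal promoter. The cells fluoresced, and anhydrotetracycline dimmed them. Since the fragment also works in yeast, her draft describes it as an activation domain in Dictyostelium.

Her data establish only repressible expression, because the drug releases the whole fusion, and yeast results may not transfer. In Plasmodium berghei, TetR can drive a reporter unaided. That baseline may be negligible in amoebae, but she should measure it.

She needs single-copy TetR-only and fusion strains with the same locus, promoters and reporter, and comparable protein levels. The fragment's activity is the fusion's untreated mean fluorescence minus that of TetR-only at the same stage. Her claim stands only if this excess is significant across independent experiments.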